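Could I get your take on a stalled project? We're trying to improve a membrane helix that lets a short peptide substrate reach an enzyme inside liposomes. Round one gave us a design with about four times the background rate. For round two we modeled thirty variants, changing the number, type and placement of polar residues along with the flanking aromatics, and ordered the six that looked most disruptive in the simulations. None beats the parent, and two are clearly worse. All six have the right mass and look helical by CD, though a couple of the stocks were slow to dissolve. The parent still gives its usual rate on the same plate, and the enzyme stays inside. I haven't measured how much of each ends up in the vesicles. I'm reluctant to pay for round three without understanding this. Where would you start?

I'd start by measuring how much helix reaches the vesicles. My best bet is that selecting for disruption gave you peptides that aggregate or insert poorly. Simulations that start with an inserted helix never test that step, and CD can look helical for surface-bound peptides and bundles too.

There are three causes worth separating, in this order.

1. Less peptide is incorporated, as the slow stocks hint. Spin the stocks and recheck concentrations, allowing for each variant's aromatics if you use A280. Float the parent and all six liposome preparations through a sucrose gradient, since aggregates can pellet or elute with vesicles. Measure peptide by HPLC and lipid by phosphate assay. If recovery is low, dissolve in HFIP or TFE and mix with the lipid before drying.
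2. The peptide binds but sits incorrectly. Extra polar residues or weaker aromatic anchors can favor the surface. If incorporation matches, use oriented CD on the parent and the two worst variants, or tryptophan depth quenching as a rougher check. The fix is to restore the anchors or remove a polar residue.
3. The helices insert but associate, hiding their polar faces from the lipid. Try peptide to lipid ratios of 1:1000, 1:300 and 1:100. Falling activity per incorporated helix points to clustering, provided the enzyme isn't limiting. Lower loading or fewer strong hydrogen bonders should help.

Alongside the flotation, lyse parent vesicles with a detergent the enzyme tolerates. If the rate barely rises, your assay is near its ceiling and would hide an improvement, so load more enzyme.

Then compare background-subtracted rates per incorporated helix. If some variants beat the parent, work on delivery, because you may already own a better design. If they insert properly and still lose, suspect your disruption score. Ranking by water or thinning can miss central polar residues, which may ease crossing by depleting lipid tails while staying dry, so also count midplane tail beads around each helix in your existing runs. Evidence for this is mixed and it may not apply to your substrate, so I'd test whether those counts or calculated substrate crossing barriers rank these seven correctly. Failing that, make round three a few single changes to the parent.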